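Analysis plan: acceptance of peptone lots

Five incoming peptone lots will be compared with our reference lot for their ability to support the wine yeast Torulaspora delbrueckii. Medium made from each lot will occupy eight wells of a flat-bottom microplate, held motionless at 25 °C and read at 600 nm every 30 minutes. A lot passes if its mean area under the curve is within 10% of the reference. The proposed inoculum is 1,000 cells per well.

Seeding density will be qualified before any lot is judged. The proposed inoculum has a sampling error of about 3%, which seems comfortably inside the acceptance margin. However, widely spaced cells multiply in place after settling, and absorbance then varies with how many of the resulting microcolonies fall within the measured area. This could fail a good lot or pass a poor one. Light escaping between colonies should also lower readings, by a poorly known amount.

The provisional condition will therefore be exponentially growing cells at OD600 0.01, determined on a bench spectrophotometer, in 200 µL. Agitation will remain off because it can cause clumping.

That condition is not established for Torulaspora. We will seed reference medium at 0.0025, 0.005, 0.01, 0.02 and 0.04, with six wells per level, and view the well bottoms at about 24 hours. The lowest level with both a continuous lawn and overlapping traces will be adopted.

Uncertainty for lot comparisons will come from observed replicate variation. Any run with spotty growth will be repeated at a higher density before a decision is issued.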